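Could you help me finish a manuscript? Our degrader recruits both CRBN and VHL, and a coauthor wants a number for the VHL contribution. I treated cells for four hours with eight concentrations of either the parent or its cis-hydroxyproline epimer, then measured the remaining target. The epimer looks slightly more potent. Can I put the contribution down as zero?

Curves like yours can arise when more epimer accumulates inside cells, so extra CRBN-driven degradation masks the missing VHL activity. Write "unresolved" for now.

Run the parent itself in matched wild-type and VHL-knockout cells, and use the drop in potency and rate to judge what VHL supplies.

Then measure CRBN tracer displacement for both compounds before and after four hours, calculating IC50(live)/IC50(lysed). A lower ratio for the epimer, with matching lysed values, suggests higher exposure. The precedent is slim, so test that explanation before offering it in your manuscript.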